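A synapse microscopist would assume that fusion proteins seen associating mean a terminal ready to release transmitter. I read that cutting the third partner blocks release while the other two still give their signal, probably as incomplete complexes.

Similarly, Bacillus spores can retain a plasmid's resistance marker without displaying its fluorescent protein, for reasons still unsettled. In each case one requirement has been met, and the observer takes the remaining ones on trust.

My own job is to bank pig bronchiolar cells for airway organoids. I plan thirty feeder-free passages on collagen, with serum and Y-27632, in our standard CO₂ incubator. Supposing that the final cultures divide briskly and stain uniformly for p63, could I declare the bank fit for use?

I'd be taking later steps on trust as well. Here p63 is my association signal or resistance marker, and lasting organoids are my release or fluorescence. I could claim only to have proliferating basal cells.

In fact, after such long expansion at ambient oxygen, these cells keep their markers while their organoids almost always disintegrate. No one knows why, and differentiating them in low oxygen doesn't help. I would have certified a bank that couldn't do its job.

I'll grow them at 2% O₂ from isolation instead, then differentiate at ambient oxygen with 10 µM Y-27632 still present. I'll freeze vials periodically, and approve the bank only after seeing whether organoids and three-week air-liquid interface pilots from the final passage hold together.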